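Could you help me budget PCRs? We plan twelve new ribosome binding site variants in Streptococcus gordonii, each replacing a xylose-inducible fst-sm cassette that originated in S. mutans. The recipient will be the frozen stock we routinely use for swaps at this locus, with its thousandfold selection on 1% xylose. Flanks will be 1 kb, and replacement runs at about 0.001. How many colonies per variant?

A cassette from another species makes me pause, because the balance between tolerance and killing can be lost on moving. XylR(A7S) and XylR(A7T) perform alike in S. mutans, for instance, but only A7T selects usefully in S. gordonii.

That surprise requires a new combination of cassette, host and site, with a figure borrowed from elsewhere. You aren't moving anything. Your thousandfold figure belongs to the very stock and locus you'll use, so the ordinary calculation holds.

One cell in a thousand will be replaced, and about one in a thousand will survive unedited, making roughly half the colonies correct. Five colonies give better than a 95% chance for each variant. Budget sixty PCRs, include your usual no-DNA control, and confirm marker loss and sequence for the clones you keep.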